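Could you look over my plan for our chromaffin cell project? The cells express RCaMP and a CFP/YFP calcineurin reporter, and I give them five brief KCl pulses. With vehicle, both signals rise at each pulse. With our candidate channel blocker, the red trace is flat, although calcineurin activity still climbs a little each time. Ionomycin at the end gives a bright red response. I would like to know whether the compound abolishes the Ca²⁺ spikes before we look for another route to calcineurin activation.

Test for smaller spikes first, because the calcineurin steps suggest that Ca²⁺ still rises. Early RCaMPs have a Kd near 1 μM, so weakened spikes can be invisible even when ionomycin works. YC-Nano50, with a Kd near 50 nM, suits that lower range.

1. Co-express YC-Nano50 and RCaMP in sister dishes. Leave out the calcineurin reporter, since YC-Nano50 also uses CFP and YFP.
2. Give both sets of dishes identical KCl pulses, with and without blocker. Add it before the first pulse and include it in every wash.
3. Normalize the background-subtracted yellow/cyan ratio and the red intensity to baseline. Confirm that both follow every vehicle pulse.
4. Score spikes from YC-Nano50, requiring reversible, pulse-locked rises larger than those from buffer-only exchanges.

If only YC-Nano50 responds, report that spikes persist in parallel cells and RCaMP misses them. If neither responds, check that YC-Nano50 is not saturated at rest before reporting no detectable spikes. Matching YC-Nano50 peaks would not prove equal amplitudes, because this sensor saturates and buffers Ca²⁺.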